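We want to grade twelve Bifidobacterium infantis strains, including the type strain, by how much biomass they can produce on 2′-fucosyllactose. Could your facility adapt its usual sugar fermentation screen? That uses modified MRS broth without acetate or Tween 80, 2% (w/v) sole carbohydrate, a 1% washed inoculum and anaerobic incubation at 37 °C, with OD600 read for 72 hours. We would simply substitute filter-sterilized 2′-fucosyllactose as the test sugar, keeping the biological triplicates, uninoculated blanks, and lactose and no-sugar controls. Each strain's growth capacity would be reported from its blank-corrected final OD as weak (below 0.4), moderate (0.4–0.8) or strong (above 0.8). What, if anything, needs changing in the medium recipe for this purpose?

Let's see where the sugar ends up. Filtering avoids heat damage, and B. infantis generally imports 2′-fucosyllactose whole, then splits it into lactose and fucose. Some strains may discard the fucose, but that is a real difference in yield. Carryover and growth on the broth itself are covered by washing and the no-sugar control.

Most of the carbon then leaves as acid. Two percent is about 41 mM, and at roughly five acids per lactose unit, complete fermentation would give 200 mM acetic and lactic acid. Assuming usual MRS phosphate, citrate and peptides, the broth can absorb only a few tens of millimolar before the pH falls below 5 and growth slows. But that's only the acid they could make, and it doesn't tell me what really stops them. A simple acid ceiling would give about the same final OD at every dose high enough to reach it. Your grades depend on that curve staying flat out to 2%, and a single concentration can't show whether it does.

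I couldn't get its shape from the chemistry. What's been found experimentally for B. infantis is that yield on this sugar can peak at around half a percent or a little more, then fall, with 2% giving not much over half the best OD. That's enough to cross one of your boundaries. It rests on little strain coverage, and the reason isn't established, so I wouldn't trust extra buffer to cure it or one lower dose to suit all twelve.

So the ingredient to vary is the sugar itself. Run each strain at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in your existing base, with the same replicates, controls and 72-hour readings. If the lower doses finish above the 2% wells, you'll have caught the effect in your own cultures. Assign weak, moderate or strong from the top of each strain's curve, quoting the dose beside the grade.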